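Stuck to a plate, the protein MR1 loaded with the ligand 6-FP leaves T cells silent. Given to dendritic cells at high doses, this negative control can activate the T cells, for unknown reasons. A comparator that is inert in one setting may imitate the treatment in another.

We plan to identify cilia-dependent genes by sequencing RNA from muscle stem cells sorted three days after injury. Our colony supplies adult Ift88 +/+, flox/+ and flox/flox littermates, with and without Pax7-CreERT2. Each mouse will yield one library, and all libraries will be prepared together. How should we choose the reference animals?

One candidate reference carries half the deletion, and if half is active, the contrast fades. Like plate-bound MR1, heterozygotes earn their harmless reputation elsewhere, with other genes. Here they could flatten expression differences and cost us real targets.

Deleting one Ift88 allele in these cells can reduce ciliation and regeneration, so heterozygous controls understate the knockout's effect. The consequence for individual transcripts must be measured.

1. Compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, giving both tamoxifen.
2. Score ciliary shafts on PAX7-positive cells, using about 20 uninjured fibres from each of at least four mice per genotype.
3. Leave Cre-positive heterozygotes out of the reference. If you sequence them, analyse them as a partial-loss group.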